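Channel blockers are meant to reveal how much of a dendrite's calcium enters by each route. But I read that T-type blockers also shrink the local voltage spike. A smaller spike should open fewer channels of other types, so the lost calcium probably overstates the T-type share.

In sea urchin embryos, Smad6 is used to inhibit the patterning signal BMP. Slightly too much also suppresses responses to another signal, Nodal, and a tissue that both restrain spreads further than BMP loss would explain. Either way, two contributors are removed and one gets the credit.

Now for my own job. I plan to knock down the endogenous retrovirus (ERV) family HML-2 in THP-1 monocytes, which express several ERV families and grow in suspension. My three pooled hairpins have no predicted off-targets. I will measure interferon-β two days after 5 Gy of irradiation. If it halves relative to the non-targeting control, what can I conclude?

I too would be sizing a contribution by subtraction, which counts everything that falls along with the target. My hairpins are the blocker, and the other families, whose double-stranded RNA can also induce interferon, are the other channels. If they drop, I will overrate HML-2. Lowering the dose, as with Smad6, might not help, because the link may be feedback through interferon or NF-κB onto ERV promoters.

The evidence is thin, but HML-2 knockdown can lower distant families that the hairpins aren't predicted to touch. So my first qPCR plate will include about five other expressed families, regardless of sequence similarity, with each hairpin tested separately in resting and irradiated cells. If they hold steady, I can claim specificity among those tested. If they fall, I will write that interferon halved when targeting HML-2 reduced several ERV families.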